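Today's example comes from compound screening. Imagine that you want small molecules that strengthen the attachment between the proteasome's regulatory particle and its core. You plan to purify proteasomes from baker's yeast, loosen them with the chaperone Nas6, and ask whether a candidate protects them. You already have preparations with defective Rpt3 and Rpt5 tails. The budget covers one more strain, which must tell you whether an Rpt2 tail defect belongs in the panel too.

Spend that money on a strain missing the last three amino acids of Rpt2, its complete HbYX motif. Trimming just one is tempting when you need material for purification, and it does make Rpt3 and Rpt5 mutants vulnerable to Nas6. With Rpt2, however, you would see no dissociation, have nothing for a compound to rescue, and discard a tail that really contributes. Cells lacking the full motif live and make enough 26S to test.

Validate the strain in extract before scaling up. Supply 1 mM ATP and 5 mM magnesium chloride, then compare 0, 0.1 and 1 µM Nas6 by native immunoblotting for each particle. Free regulatory particle should accumulate as the doubly capped form disappears. Rpt2 will be the weakest responder in your panel, so you may need more Nas6, and normal proteasomes tolerate as much as 10 µM.

That ranking comes from qualitative gels supported by growth tests, with no affinity measurement for Rpt2. Repeat the titration on your purified material to see whether the response is large enough for screening.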